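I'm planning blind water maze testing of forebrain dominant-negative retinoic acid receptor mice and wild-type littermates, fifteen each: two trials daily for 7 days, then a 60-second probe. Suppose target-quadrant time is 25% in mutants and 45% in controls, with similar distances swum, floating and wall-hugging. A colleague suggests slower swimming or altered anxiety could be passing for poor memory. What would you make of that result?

Your colleague's alternatives can both be checked against your own measurements. The probe lasts a fixed 60 seconds, so similar distances mean similar average speeds, especially with similar floating. At roughly 20 cm/s, a mouse covers about 12 metres, or around ten pool widths. Even a mutant swimming 20% slower would reach the target quadrant within seconds and have most of the trial to search there. Slowness would have to be extreme to turn 27 seconds in that quadrant into 15.

Anxiety could lower the score by keeping mice at the wall or making them freeze. But erasing the entire preference would require a conspicuous change in behaviour, and your wall-hugging and floating are similar. A subtle emotional difference remains possible, but is a poor explanation for a gap this large.

I would read this as impaired spatial learning or memory in the mutants. They are at chance, while the controls' 45% shows that fourteen training trials were enough. Slower swimming and anxiety do not plausibly account for it. The probe alone won't distinguish failure to learn from failure to retain, so examine the acquisition curves, and include the usual visible-platform trials to confirm that the mutants can see and approach a goal.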